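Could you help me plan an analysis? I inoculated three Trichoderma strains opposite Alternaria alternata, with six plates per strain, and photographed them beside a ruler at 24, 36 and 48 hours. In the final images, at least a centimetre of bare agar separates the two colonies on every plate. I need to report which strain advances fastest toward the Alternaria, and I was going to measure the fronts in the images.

Your images are the right data for this. They would fall short if you were comparing colonization after contact, when Trichoderma can run beneath the other colony or thicken without covering more ground. That calls for harvesting the entire pathogen colony and measuring Trichoderma copies by absolute qPCR with specific primers. Your colonies are still apart, however, and you are asking about movement across open agar, so proceed as you intended.

1. Calibrate each image against its ruler, so that changes in camera height do not affect the distances.
2. Measure from the edge of the Trichoderma plug to its hyphal front, along the line joining the two inoculation points.
3. Fit distance against time for each plate, checking that the points lie roughly on a line. The slope is the extension rate in millimetres per hour.
4. Compare the strains by one-way ANOVA, using one slope per plate, and give confidence intervals for the differences.

Describe the result as the rate of extension toward Alternaria before contact.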